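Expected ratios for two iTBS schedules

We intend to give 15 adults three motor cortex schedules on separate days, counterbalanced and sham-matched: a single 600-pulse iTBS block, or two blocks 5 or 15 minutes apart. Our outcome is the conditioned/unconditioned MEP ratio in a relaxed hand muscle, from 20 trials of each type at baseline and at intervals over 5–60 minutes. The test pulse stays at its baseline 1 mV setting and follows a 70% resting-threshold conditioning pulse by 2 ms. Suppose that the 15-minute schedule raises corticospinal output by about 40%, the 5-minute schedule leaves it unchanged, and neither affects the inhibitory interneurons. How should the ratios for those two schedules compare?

I am looking at short-interval intracortical inhibition, and dividing by the unconditioned response should remove a proportional rise in output. My concern is that measured inhibition also depends on test response size. With intensity fixed, the test MEP will grow to about 1.4 mV after the 15-minute schedule and stay near 1 mV after the 5-minute schedule.

How much could that matter? Inhibition is markedly weaker with very small responses, around 0.2 mV, which recruit few of the late descending volleys that it suppresses. Between 1 and 1.4 mV the dependence is shallow, and the hand muscle response is far from saturation. I would roughly expect a shift of a few hundredths in the ratio, below what 20 trials per condition in 15 people would readily resolve.

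A changed motor threshold could also alter the conditioning pulse's effective strength, but iTBS usually moves resting threshold very little.

I therefore expect essentially the same ratios for both schedules, each close to baseline and sham throughout the 5–60 minutes. For example, a baseline ratio of 0.5 would become about 0.7/1.4 mV after the 15-minute schedule and remain 0.5/1.0 mV after the 5-minute schedule. The facilitation will show in the unconditioned amplitudes.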